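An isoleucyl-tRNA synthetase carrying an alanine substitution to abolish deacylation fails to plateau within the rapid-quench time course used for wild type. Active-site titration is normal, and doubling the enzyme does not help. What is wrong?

Most likely the mutant is simply slower, and the wild-type time course is too short. Replacing the conserved editing-domain aspartate with alanine can slow transfer despite its distance from the synthetic site. If that is your substitution, allow for a severalfold slower rate and then measure it, since the effect depends on the orthologue. Normal titration only confirms adenylate formation, and once the tRNA is saturated in a single turnover, extra enzyme cannot speed it up.

Hand-quench samples at 5, 15, 30, 60 and 180 seconds, alongside wild type with isoleucine and the same tRNA. If both reach the same endpoint, repeat the quench-flow with about twelve logarithmically spaced points extending to at least seven mutant half-lives. Don't trust the truncated fit, since its rate and amplitude compensate for each other.

A fast phase followed by a slow climb suggests instead that some tRNA or complex must rearrange before reacting. Refold the tRNA, and fit two exponentials only if both phases persist. A low endpoint suggests that too little adenylate survived isolation, so form it in the syringe with ATP, amino acid and pyrophosphatase.

If product keeps rising linearly, check that you really have single-turnover conditions, because excess tRNA with free ATP and amino acid allows repeated cycles. Aim for at least fivefold more active enzyme than tRNA. A clean but slow exponential under those conditions is a result to report, and means the substitution affects more than deacylation.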